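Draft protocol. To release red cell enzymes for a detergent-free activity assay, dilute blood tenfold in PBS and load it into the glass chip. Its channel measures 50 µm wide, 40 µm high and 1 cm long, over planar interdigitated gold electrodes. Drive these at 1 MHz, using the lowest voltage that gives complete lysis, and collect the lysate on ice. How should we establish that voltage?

Comments. The lysing force varies from place to place, and the cells aren't anchored. Wherever a treatment repels its targets from its strongest regions, undisturbed targets end up underdosed. On this chip, negative dielectrophoresis leaves stationary cells sheltered at the electrode centres, intact at voltages that would lyse them as they flowed over the edges. Watching a still sample would lead you to use excess voltage, and the heat could cost you enzyme activity. Calibrate in continuous flow:

1. Pump at 10 µL/hr, about 1.4 mm/s, for at least 10 seconds. Confirm that intact cells exit.
2. Apply the highest voltage and wait several transits of about 7 seconds each. Reject runs approaching 50 °C at the outlet, or your enzyme's limit if lower.
3. Check that cells enter but neither exit nor accumulate, and that they reappear with the power off.
4. Cool, then descend in 1 V steps until survivors emerge.
5. Repeat at each intended collection speed, and adopt the lowest voltage that leaves no cells in an effluent count.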